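A hasty observer might decide that BeHAPe cells, a human line used for sodium channel recording, simply cannot be sealed to an electrode. Yet the membrane blisters that obstruct sealing are provoked by pipetting and fresh medium, probably because an unintended mutation leaves the cells fragile.

A low dose of interferon gamma can be similarly misjudged. Given just after mouse intestinal organoids are broken into fragments, it reduces how many establish. Given 90 minutes later, it is tolerated. The mechanism is unknown, but in both cases a condition created by handling passes for a natural property.

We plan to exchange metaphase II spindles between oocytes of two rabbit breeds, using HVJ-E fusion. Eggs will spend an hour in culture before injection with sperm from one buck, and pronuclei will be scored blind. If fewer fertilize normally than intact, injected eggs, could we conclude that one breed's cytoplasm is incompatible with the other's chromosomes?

Only the reconstructed eggs undergo surgery just before their test, so any reaction to it will be counted as a breed effect. Aspiration and fusion stand where pipetting and fragmentation stood, and could depress fertilization in perfectly compatible eggs. The organoid remedy may not carry over, however, because waiting cannot return an egg to an arrest it has left.

In mice, spindle transfer can trigger activation even with HVJ-E, probably by admitting calcium, so that meiosis resumes before sperm arrives. Findings vary between laboratories, and in rabbits this is only a suspicion. Before claiming incompatibility, include within-breed transfers and stain some eggs for tubulin and DNA just before injection. Add an age-matched group injected first, then moved straight into low cytochalasin B for exchange, rapid fusion and washing. Pilot the mouse dose of 2.5 µM. If premature activation explains the deficit, staining should reveal anaphases and injecting first should narrow the gap.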